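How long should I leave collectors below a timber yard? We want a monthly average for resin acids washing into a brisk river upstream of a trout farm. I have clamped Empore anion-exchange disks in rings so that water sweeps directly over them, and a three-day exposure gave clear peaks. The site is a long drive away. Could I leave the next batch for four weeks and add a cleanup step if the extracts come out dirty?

Your biggest risk is that the disks will be unfit to extract. With no covering, they may begin to lose integrity after roughly a week of brisk flow, and cleaning an extract cannot make up for a damaged disk. Save your present arrangement for presence-or-absence checks of one to four days.

For anything longer, put a 0.2 µm polyethersulfone membrane over each disk and calibrate those units in spiked river water at realistic flow and temperature. Fit the masses to M(t) = M∞(1 − exp(−kt)). Take the slope up to the half-time, ln(2)/k, and divide it by the mean water concentration to obtain Rs. Your field average is then M/(Rs × t).

Budget for several trips. Covered disks can have half-times as short as six days, and leaving them beyond the linear period understates a steady concentration.

These figures come from acidic herbicides under a narrow range of conditions. Hang spare disks at your site to see how they hold up, and confirm that resin acids both cross the membrane and elute from the disk.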